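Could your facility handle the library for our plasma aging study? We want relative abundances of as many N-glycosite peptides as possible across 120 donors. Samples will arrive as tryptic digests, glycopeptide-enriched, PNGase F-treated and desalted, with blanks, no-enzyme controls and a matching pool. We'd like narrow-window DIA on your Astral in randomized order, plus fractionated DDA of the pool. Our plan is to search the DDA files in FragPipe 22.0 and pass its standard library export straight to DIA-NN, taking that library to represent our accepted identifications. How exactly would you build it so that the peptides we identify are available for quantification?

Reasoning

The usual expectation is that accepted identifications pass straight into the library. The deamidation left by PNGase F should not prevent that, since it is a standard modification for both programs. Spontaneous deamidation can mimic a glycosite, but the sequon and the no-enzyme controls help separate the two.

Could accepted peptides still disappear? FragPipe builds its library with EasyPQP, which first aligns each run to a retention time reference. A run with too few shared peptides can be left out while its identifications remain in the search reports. A skipped run is recorded in the log, though, and can be realigned if it happens. That is routine housekeeping for fractionated libraries.

The question specific to this study is whether being a glycosite peptide makes an identification harder to export. It could if the sugars were still attached, since a builder may omit modification masses it does not recognize. But these samples arrive already treated with PNGase F. Each formerly occupied asparagine is now an aspartate, 0.984 Da heavier, and no N-glycan mass has to pass from the search to the library. The goal is abundance per glycosite peptide, so nothing the study needs is lost with the sugars.

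The standard export is therefore suitable. Search the pool's DDA fractions together in FragPipe 22.0 using an ordinary closed tryptic search, the appropriate fixed cysteine modification, variable asparagine deamidation and methionine oxidation, and 1% FDR. Build the library with the built-in tool, glance at the log to see that every fraction was included, and pass it straight to DIA-NN.

In the results, count as glycosites those deamidations that lie in N-X-S/T, with X other than proline, and clearly exceed their signal in the no-enzyme controls. The facility can take on all 120 donors as proposed.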